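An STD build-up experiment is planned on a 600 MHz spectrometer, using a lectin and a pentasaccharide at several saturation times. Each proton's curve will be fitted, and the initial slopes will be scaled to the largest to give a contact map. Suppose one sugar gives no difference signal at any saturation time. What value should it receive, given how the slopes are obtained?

Each point is η = (I₀ − Isat)/I₀, where I₀ is the reference intensity and Isat is the intensity with protein saturation. For small η and noise σ in each spectrum, its uncertainty is about √2σ/I₀. If broadening sinks the peak into noise, η becomes unmeasurable, and so does its initial slope. Dividing by the largest surviving slope nevertheless gives some proton 100%.

Such a loss occurs at 800 MHz and 308 K, where human galectin-4 broadens the internal galactose of linker-bearing lacto-N-neotetraose despite 50-fold ligand excess. Its frequency in other systems or at other fields is not established, so test the denominator here.

Overlay 1D proton spectra of free ligand and ligand at the STD ratio, with identical buffer, temperature and field and no relaxation filter. If particular signals broaden markedly or vanish only with lectin, distrust all its percentages. A workable alternative marks those protons as probably involved and separately marks clear STD. Assign the silent sugar a low value only if its signals stay sharp and the map passes this check.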